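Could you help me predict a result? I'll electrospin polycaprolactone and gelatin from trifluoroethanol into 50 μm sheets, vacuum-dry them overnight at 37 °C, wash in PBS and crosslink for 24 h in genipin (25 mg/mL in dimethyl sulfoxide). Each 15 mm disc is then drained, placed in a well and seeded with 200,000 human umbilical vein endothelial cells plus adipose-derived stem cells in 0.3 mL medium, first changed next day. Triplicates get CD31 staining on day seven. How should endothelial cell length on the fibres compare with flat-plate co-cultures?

Fibres normally guide endothelial cells to elongate, provided the cells survive seeding, so what stays in the disc matters. Drying and washing should remove most of the trifluoroethanol, but your wash comes before crosslinking, and draining leaves the pores full of genipin solution.

A 15 mm disc, 50 μm thick, occupies about 9 μL and might retain roughly 5 to 10 μL. Your genipin is about 110 mM, so dilution into 0.3 mL gives roughly 2 to 4 mM, plus 2 to 3% dimethyl sulfoxide. The solvent alone would stress the cells, and millimolar genipin is cytotoxic because it crosslinks their proteins too. Medium proteins will consume some, but the cells sit directly on the source overnight, while the flat-plate cultures escape exposure.

Wash the discs repeatedly after crosslinking, soak them in medium, and check viability on day one before comparing lengths. As written, expect few surviving CD31-positive cells on the fibres, mostly rounded and shorter than on the plate, reflecting chemical carryover and telling you little about fibre guidance.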